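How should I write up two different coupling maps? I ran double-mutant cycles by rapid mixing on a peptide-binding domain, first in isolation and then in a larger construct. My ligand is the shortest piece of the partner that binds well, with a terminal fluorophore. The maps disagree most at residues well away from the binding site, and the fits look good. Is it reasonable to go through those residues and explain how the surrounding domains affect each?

Best answer: You need one more ligand before writing that section. What you have mapped is a complex of protein, peptide and fluorophore. Give the peptide more of its natural sequence, and prominent long-range couplings may disappear, along with much of the disagreement between your maps.

Two shortcuts are tempting. One is showing that a longer peptide has the same affinity, but a wild-type Kd says little about a ratio of four constants. The other is mutating another ligand position, but a coupling can recur there and still be lost on extension.

Instead, run your mutations with short and natively extended peptides against both constructs. On a tight budget, choose the residues you planned to write about and a handful with negligible coupling.

Look at the kinetics afresh, since two phases may become one. Every Kd = koff/kon must use rates from a single conformation, identified in your methods.

Then evaluate RT ln[(Kp × Kl)/(Kw × Kpl)]. Kw is the unmutated pair's Kd, Kp and Kl are for the protein and ligand mutants, and Kpl is for both together. Tell readers that negative means binding suffers more than additively, as conventions vary.

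Work out larger-construct minus isolated coupling, residue by residue, for each ligand. Carry the errors through and redo several entire cycles. At a good precision of about 0.1 kcal/mol per coupling, I would not interpret differences smaller than 0.2–0.3 kcal/mol.

Differences shared by both ligands support an influence of the surrounding domains across those ligands. Any that vanish should be reported for their particular complex. Without the extra experiment, put peptide length and label in the concluding sentence and drop the residue-by-residue story.

The evidence here is limited, so your system could shift differently, and the longer peptide is not automatically right. It also displaces the fluorophore, which you can examine by relabeling elsewhere or competing with unlabeled versions of both peptides. I would worry less if your peptide were a complete natural ligand.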